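# Counting peptide-specific T cells by IFN-γ staining

## What goes wrong with long stimulation?

When peripheral blood mononuclear cells (PBMCs) from vaccinated people are stimulated with SARS-CoV-2 spike peptides, only conventional T cells make IFN-γ at eight hours. By 24 hours, bystanders, including mucosal-associated invariant T (MAIT), γδ T and NK cells, make up most of the IFN-γ+ cells. Their activation depends on peptide recognition through classical MHC and on IFN-γ receptor signalling.

DMSO subtraction does not remove this peptide-dependent signal. Nor does CD69 gating, because activated MAIT cells also express CD69. Unexposed donors show little MAIT response, so the signal can pass for memory.

Gating on CD3 removes NK cells, but bystander T cells left in CD4 or CD8 gates can inflate the count. The size of that error is not established.

## How should I set up the assay?

Stimulate for eight hours. Culture 10^6 fresh PBMCs per well in a 96-well U-bottom plate with S1 and S2 peptide pools at 1 μg/ml each, alongside matched DMSO controls (below 1% v/v). Add brefeldin A at 5 μg/ml and monensin at 2 μM for the last four hours.

If you need 24 hours, separating the lineages is workable, though not proven better than ordinary gating:

1. Gate CD3+ lymphocytes and exclude TCRγδ+ cells.
2. Exclude MAIT cells, which are both Vα7.2+ and CD161-high.
3. Gate CD4+ and CD8+ cells from the remainder.
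4. Calculate the IFN-γ+ percentage of each, and subtract the identically gated DMSO value.

## Where does this apply?

The effect occurs in fresh PBMCs after BNT162b2 vaccination. MAIT cells also respond in frozen PBMCs after ChAdOx1-S vaccination and in tonsil cultures. Whether it affects other recall antigens, stimulations between eight and 24 hours, or ELISpot counts is not established. Ordinary CD4 and CD8 gating is appropriate for IFN-γ after eight hours with spike peptides.

## Can I keep my current protocol?

Stain a few known responders for Vα7.2, CD161 and TCRγδ at your usual duration. Compare DMSO-subtracted CD4 and CD8 responses with and without the exclusions. If they agree, keep your protocol. If they differ materially, keep the exclusions or shorten to eight hours. If you cannot run this check, stimulate for eight hours.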